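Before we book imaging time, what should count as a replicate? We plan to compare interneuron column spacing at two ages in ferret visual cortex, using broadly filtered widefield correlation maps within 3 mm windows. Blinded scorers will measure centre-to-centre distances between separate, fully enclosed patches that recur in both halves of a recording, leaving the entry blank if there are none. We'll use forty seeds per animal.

Putting a size on a pattern in a small field raises the question of whether the method could give a size with no pattern there. A wavelet search can, because it must select some wavelength, and on a flat cortical map it probably fits the window's edge. Replicating that would only reproduce an artefact.

Your method involves no such compulsory choice. A distance exists only when there are distinct, reproducible patches to measure between, so a uniform map gives a blank entry, and the outline cannot supply a value.

You can therefore plan replication in the ordinary way. Seeds in one ferret sample the same cortex, which makes the animal your replicate. Average the distances within each ferret, base group sizes on the variation between ferrets, and compare the two ages using those animal means.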